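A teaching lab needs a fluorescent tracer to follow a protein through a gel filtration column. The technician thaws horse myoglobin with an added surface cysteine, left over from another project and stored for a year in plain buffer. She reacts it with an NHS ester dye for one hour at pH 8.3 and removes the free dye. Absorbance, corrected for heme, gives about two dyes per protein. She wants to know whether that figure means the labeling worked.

Dye goes to whichever available groups react with it. A maleimide prefers thiols, so if storage creates a cysteine dimer that survives TCEP, prolonged incubation diverts it to lysines. That is why maleimide labeling calls for gel-confirmed reduction, possibly with 10 mM DTT, and peptide mapping.

An NHS ester, however, targets amines by design. Those remain available whether or not the cysteine is oxidized, and a tracer needs no particular attachment site. Dye concentration divided by protein concentration therefore answers her question. Two dyes per protein is successful labeling, and she can load the column.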